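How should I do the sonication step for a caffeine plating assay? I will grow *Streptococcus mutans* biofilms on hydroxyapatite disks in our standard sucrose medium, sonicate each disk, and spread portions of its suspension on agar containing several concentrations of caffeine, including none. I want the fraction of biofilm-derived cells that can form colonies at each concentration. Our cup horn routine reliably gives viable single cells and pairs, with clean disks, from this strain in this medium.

Use the routine you already have. Caffeine can cause trouble when an established, sucrose-grown *S. mutans* biofilm is exposed before sonication. Within four hours the biofilm can become tough enough that ordinary settings leave large aggregates, each of which plates as one colony. In that design, treated and untreated suspensions both need inspecting.

Your cells first meet caffeine on the agar, after they have been separated. Every disk entering the cup horn is an untreated biofilm of the kind your routine handles well, and all the plates in a series receive the same suspension. Caffeine has no opportunity to affect dispersal.

Here is how I would run it.

1. Rinse each disk gently to remove loose cells, and transfer it to your normal volume of cold phosphate-buffered saline.
2. Chill the cup horn, and use your established tube position, water level, amplitude and number of cycles.
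3. Mix the suspension and prepare one tenfold dilution series per disk.
4. Promptly spread equal volumes from that series on every caffeine concentration and on the caffeine-free agar. Plate several dilutions so that each concentration has a chance of giving a countable plate.
5. Incubate the plates together and count them at a consistent time, allowing for slower growth on caffeine.
6. Calculate colony-forming units per millilitre as the colony count multiplied by the dilution factor and divided by the plated volume in millilitres.
7. Divide the value at each concentration by the caffeine-free value from the same disk, and summarize those ratios across independently grown biofilms.

Extra cycles would only risk damaging cells that are already separated. Keep your current settings, and read each ratio as the relative ability to form colonies at that caffeine concentration.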